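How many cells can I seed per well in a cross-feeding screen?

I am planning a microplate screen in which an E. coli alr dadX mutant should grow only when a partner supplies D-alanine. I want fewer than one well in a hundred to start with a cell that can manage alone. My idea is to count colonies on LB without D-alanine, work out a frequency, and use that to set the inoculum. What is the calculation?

With escape frequency f and N cells per well, the chance of seeding an escapee is 1 − exp(−Nf), so keep N below about 0.01/f.

The weak point is f. Some E. coli needing cell-wall precursors yield roughly tenfold more D-alanine-independent colonies on sucrose-magnesium brain-heart infusion agar than on LB. If that higher frequency applied in your wells, your 1% would become nearly 10%.

Measure it on both. Make the second agar by mixing equal volumes of two separately autoclaved solutions: 75.2 g/L infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM MgSO4. Plate washed, independent stationary cultures with and without 200 µg/mL D-alanine, and count at 37°C until nothing new appears. Within each medium, divide the unsupplemented count by the supplemented count, adjusting for dilution. If plates stay empty, use three divided by the viable cells plated as a 95% upper bound. Restreak several colonies on both versions of their agar, discounting any that regrow only with D-alanine.

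Set N from the larger confirmed frequency, and start the screen once partner-free wells in your actual medium show acceptably rare growth.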